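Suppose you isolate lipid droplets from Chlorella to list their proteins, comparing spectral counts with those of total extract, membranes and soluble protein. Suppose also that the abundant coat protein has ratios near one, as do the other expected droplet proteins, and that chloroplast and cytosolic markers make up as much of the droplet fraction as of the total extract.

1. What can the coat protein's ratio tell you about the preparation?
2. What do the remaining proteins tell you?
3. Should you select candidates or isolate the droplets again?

1. A true droplet protein can be abundant yet unenriched in a usable preparation, as the major droplet protein of Lobosphaera incisa is. The coat protein's ratio alone therefore cannot condemn an isolation.

2. They decide the matter. You would keep the preparation if other droplet proteins were enriched and chloroplast and cytosolic markers were depleted. Here neither holds, and plentiful coat protein does not demonstrate purification.

3. Nothing shows that any separation occurred, so the ordinary reading is right. Repeat the isolation before selecting candidates.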